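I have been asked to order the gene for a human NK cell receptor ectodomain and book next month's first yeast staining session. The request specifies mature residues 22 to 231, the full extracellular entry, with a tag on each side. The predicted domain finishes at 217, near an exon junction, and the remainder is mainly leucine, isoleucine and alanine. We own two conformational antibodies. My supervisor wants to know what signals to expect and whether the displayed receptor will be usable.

What catches my eye is the fourteen largely hydrophobic residues after the domain ends. They count as extracellular, but that label says nothing about whether they fold. Left exposed, they could cause the fusion to be retained inside the yeast, much as a leftover signal peptide might. For the requested construct, I should therefore predict weak signals from both tags, including the N-terminal one, and antibody staining close to background.

I will order 22 to 217 as well, after checking that the cut removes no structural cysteine or required epitope. Both genes will rely on the vector's leader. I will run three independent inductions and set voltages with a separate protein that displays well. For each tag and antibody, I will divide the long construct's geometric mean by the short one's, and I will keep whichever displays and binds better.

My prediction rests on a single precedent, so these ratios are the real test. I will also warn my supervisor that trimming may restore display while only partly restoring binding if the domain itself is unstable.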